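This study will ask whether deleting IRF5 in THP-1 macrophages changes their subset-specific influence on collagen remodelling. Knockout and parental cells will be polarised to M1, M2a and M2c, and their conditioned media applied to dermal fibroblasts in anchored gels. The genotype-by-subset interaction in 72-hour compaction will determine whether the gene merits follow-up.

We will first compare parental media from 0–24 hours of polarisation and 24–48 hours, after washout. In one monocytic line at least, only the earlier collection clearly separates subsets, so late medium alone could conceal a knockout effect. Because LPS plus IFN-γ directly affects compaction, serum-matched controls will comprise plain medium and each subset's agents, pre-incubated without cells for 24 hours.

If late medium separates subsets, we will estimate the interaction there. If only early medium does, beyond its controls, we will compare agent-free cocktails rebuilt from each genotype's measured early secretions.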